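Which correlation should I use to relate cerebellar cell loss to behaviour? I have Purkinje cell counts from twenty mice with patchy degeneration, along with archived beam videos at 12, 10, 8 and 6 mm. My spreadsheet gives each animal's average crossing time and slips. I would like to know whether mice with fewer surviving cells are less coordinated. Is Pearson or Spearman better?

Spearman is reasonable, but the behavioural score matters more than the coefficient. Poorly coordinated mice sometimes switch to crawling and still finish about as soon as the walkers. Holding the sides might suppress slips as well. Your most depleted animals could then rank as good performers, flattening a real relationship.

Have a colleague who hasn't seen the histology mark each archived trial using preset rules. Stepping on top with the belly lifted counts as walking, dragging or clasping counts as crawling, and falls, jumps and rescues count as failing. For each animal, compute the share of all attempts that were walked.

Relate that share to cell count separately at each diameter, with one point per mouse and a cutoff of 0.0125. Pooling beams could dilute an association present only at 10 and 8 mm, or only at 6 mm. Then examine times and slips by style, and check whether weight, or strength if recorded, explains the crawling.

Support for this masking is limited and inconsistent between labs, so use your footage to see whether crawls really keep pace with walks at a given diameter.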